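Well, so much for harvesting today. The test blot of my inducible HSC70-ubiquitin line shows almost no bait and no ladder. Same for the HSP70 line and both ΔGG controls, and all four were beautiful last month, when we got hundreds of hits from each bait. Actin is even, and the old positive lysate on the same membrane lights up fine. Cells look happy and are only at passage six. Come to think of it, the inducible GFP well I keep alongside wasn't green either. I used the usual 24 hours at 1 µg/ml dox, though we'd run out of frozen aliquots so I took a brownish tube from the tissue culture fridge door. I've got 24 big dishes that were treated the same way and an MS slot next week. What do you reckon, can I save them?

Yes, very probably. The dox has almost certainly gone off: it degrades and browns in solution, and five inducible lines failing together, including GFP, points to the shared inducer. Your actin and positive lysate clear the blot, so the dishes are most likely just uninduced.

Bin that tube and make fresh doxycycline hyclate at 1 to 10 mg/ml in water, filter sterilised, or borrow a recently working frozen aliquot. Today, replace the medium on all 24 dishes with fresh medium containing 1 µg/ml, and treat the GFP well and a small well of each line too, if you have them. GFP should be visible by tomorrow morning. Harvest at your usual 24 hours, wash in cold PBS and snap freeze the pellets if your protocol allows, keeping a little of each to confirm bait and ladder before the pulldowns. The ΔGG controls should show bait without the trapping ladder.

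The main risk is another day's growth. If the dishes will be overconfluent tomorrow, split them all about 1:2 or 1:3 now and induce once they have settled overnight, since crowding can change both expression and chaperone clients. Treat baits and controls identically, and keep a backup culture of each line going.

If GFP stays dark, try dox from a different lot and check whether the medium or serum changed, then thaw earlier vials and warn the facility. Otherwise you've lost a day or two and should still make your slot. Freeze the new stock in single-use aliquots at -20 °C, protected from light.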